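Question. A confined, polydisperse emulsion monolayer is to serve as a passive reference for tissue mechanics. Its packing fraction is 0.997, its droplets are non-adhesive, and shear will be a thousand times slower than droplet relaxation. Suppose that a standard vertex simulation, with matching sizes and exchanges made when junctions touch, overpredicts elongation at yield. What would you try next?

Model answer. Excessive shear rate is the usual suspect, but these droplets have ample time to relax. Less secure is the assumption that a slow overall deformation carries every part smoothly to a geometric limit. Where parts give way sooner, such a model stores too much deformation.

Droplet contacts can do just that, collapsing with about one junction width of flat length left. The mechanism is unknown, but adhesion isn't required, so adding attraction to repair the fit would misdescribe the reference material.

I would recalibrate the cutoff on junction center separation, ℓ = α√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. Touching corresponds to α ≈ 2.0, whereas about 4.4 is a better first guess, though it is model dependent. I would measure φ in each movie, simulate several cutoffs with ℓ√ρ below 0.3, where the model is reliable, and fit α to the measured yield elongation. Finally, I would compare that cutoff with the separation at which filmed contacts begin their rapid collapse.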